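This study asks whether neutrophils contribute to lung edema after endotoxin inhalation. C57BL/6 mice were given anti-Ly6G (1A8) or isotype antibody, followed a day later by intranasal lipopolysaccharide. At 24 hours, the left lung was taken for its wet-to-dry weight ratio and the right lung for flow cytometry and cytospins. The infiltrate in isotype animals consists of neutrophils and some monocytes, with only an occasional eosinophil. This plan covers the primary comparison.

Compare wet-to-dry ratios directly between the two arms, and interpret a reduction as support for a neutrophil contribution. Confirm depletion first from absolute neutrophil counts, identifying the cells without Ly6G because the injected antibody blocks its staining.

Attribution becomes harder in type 2-inflamed lungs, where abundant eosinophils may express Ly6G and disappear along with neutrophils. A fall in eosinophils there calls for a separate eosinophil depletion. Here, the inflamed control lungs contain hardly any, so their loss is not a credible explanation. The analysis will proceed with the existing arms.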